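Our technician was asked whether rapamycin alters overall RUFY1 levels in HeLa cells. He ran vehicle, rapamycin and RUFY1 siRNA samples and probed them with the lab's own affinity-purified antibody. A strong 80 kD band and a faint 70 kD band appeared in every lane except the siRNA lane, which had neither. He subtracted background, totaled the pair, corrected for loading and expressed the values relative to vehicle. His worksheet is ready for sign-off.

The worksheet can be approved. Totaling misleads when one band resists depletion, as the non-specific 70 kD band does in HeLa blots probed with Santa Cruz sc-398740. Those blots support only a long-isoform measurement from the 80 kD band.

He used another antibody, and the siRNA removed both signals, so each counts as RUFY1. The faint band should stay in, because omitting it would leave out real protein. Dividing the summed signal by the loading control, and then by the same blot's vehicle mean, correctly gives the change in total RUFY1.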